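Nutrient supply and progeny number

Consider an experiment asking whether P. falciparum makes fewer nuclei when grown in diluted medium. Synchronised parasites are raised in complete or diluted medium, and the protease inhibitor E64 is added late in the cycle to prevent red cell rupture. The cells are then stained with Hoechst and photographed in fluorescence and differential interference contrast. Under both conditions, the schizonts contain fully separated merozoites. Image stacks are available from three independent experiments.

Most workers would begin by counting the fluorescent spots in each schizont and calling them nuclei. For this material, they would be right.

That practice becomes unreliable when schizonts arrest before segmentation. Plasmodium separates its chromosomes within an intact envelope and completes its last nuclear division as the daughters form. An arrested cell can therefore display many DNA foci in relatively few nuclei, and it calls for separate Giemsa and Hoechst counts. Here the merozoites have already separated in both media. E64 merely keeps them inside the host cell, and each carries one nucleus with one genome.

Proceed by blinding the images and choosing about 100 intact, singly infected cells per condition in each experiment. Count the spots through the full depth of each cell, so that overlying daughters are not missed. Calculate a mean for each culture, then compare the media using the independent experiments as replicates. The result may be reported directly as nuclei per schizont, and a second stain is unnecessary.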